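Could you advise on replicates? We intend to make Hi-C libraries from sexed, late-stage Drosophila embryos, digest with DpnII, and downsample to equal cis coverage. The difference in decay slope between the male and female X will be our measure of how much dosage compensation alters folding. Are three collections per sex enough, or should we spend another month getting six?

Before choosing a number, look at what separates your groups. One has both a different activity and a missing physical partner. Taking away a support can reshape whatever it supported, and because that happens in every sample, replication only makes the combined difference more precise.

Here the female X lies along its homolog, while the male X folds alone. Modelling predicts that unpairing by itself flattens contact decay, probably because a lone fibre bends more readily and brings distant sites together. Expect a male X slope roughly 0.1 less negative than that of paired chromosomes. Assigning all of this to compensation would probably overstate its role, even at equal coverage.

I would begin with three collections and give the month to a control for pairing. Simulate the X with and without homolog tethers, keeping chromatin states fixed and running a few hundred fresh trajectories for each. Fit simulated and measured curves over 50–375 kb, separately for each state. A shift that includes inactive chromatin is consistent with lost pairing. Base any further collections on the variation among replicates in those state-specific slopes, since they will carry your argument.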